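In living cells of the Asgard archaeon Ca. Lokiarchaeum ossiferum, the original FastAct probe labels actin in cell bodies and moving protrusions, while the related SiR-actin and FastAct_X barely stain under the same conditions. Choosing a probe by its record in eukaryotes can therefore leave you with nearly dark cells that do contain actin. Weak binding to the archaeal actin is one possible explanation, and poor uptake is another.

Use the original far-red FastAct, without the X suffix. These settings work, though they aren't established as optimal.

1. Dilute the stock 1:1,000 into the culture, and seal it in a glass chamber without oxygen. Leave the glass uncoated, because poly-L-lysine slows protrusions and migration.
2. Incubate for at least three hours.
3. Keep the cells anoxic and image every 10–30 seconds, using a 640 nm LED at 25% power and 50 ms exposures.
4. Confirm that a probe-free sample stays dark, as do the bacterial partners in the stained culture. Otherwise, don't read the signal as actin.

Protrusions stained and imaged this way still rearrange, but their measured growth is slower than in unstained cells, very roughly half as fast. Whether the probe is responsible, rather than the light, incubation or differences between samples, isn't established. Measure native rates in unstained cells by phase contrast or differential interference contrast, which avoids both probe and excitation light.

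If you need rates from fluorescent movies, split one culture into FastAct and solvent-only samples and incubate them equally. Measure protrusion growth in both by phase contrast, with and without 640 nm illumination. If slowing follows the probe, try a lower dose. If it follows the light, reduce exposure. If it takes both, reduce either. Then recheck, and use stained growth rates only when they match those of unstained cells without excitation.

The probe ranking isn't established in other Asgard archaea or other organisms with divergent actins. There, split a culture among the three probes and a solvent-only control, then incubate and image identically. Use a probe if it labels the cells in a pattern that matches actin antibody staining. If several do, choose the least disruptive. If none does, confirm with the antibody that actin is present, then vary dose and time.

The usual choices remain right for mammalian cells in which SiR-actin or FastAct_X is already validated, and fixed L. ossiferum can be stained with an antibody against its actin. For living L. ossiferum, use FastAct to see where actin is, and film unstained cells to measure how fast they move.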